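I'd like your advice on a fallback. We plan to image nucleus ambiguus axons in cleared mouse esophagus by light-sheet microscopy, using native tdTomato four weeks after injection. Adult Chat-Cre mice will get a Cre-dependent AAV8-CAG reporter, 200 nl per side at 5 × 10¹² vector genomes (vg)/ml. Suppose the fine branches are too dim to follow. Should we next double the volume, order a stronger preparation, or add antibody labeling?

Two of those three fixes answer an optical problem by increasing the burden on a part of the brain the mouse needs to survive. Escalation of that sort is deceptive when ill effects lag behind the dose, because each increase looks acceptable for a while.

Your dim branches would be in the esophagus, but the added vector would land among circuits for swallowing, breathing and blood pressure. You could judge the new dose harmless after a week and still have no tissue at four. Sudden toxicity, so far unexplained, has been reported two to three weeks after AAV enters the ventrolateral medulla.

Even your starting dose, 1 × 10⁹ vg per side, is about three to seven times what suffices for cardiac tracing with AAV9-CAG reporters. Those are diluted roughly tenfold to 1–2 × 10¹² vg/ml and given as 50 nl at each of three sites, which reportedly avoids the toxicity and still labels axons in cardiac ganglia. Your capsid may be tolerated differently, and that labeling comes from stained sections, so cleared tissue needs its own test.

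Choose the antibodies, and bring the starting dose down too. Two parts of your stock to three of cold sterile PBS gives 2 × 10¹² vg/ml. Pilot three 50 nl deposits for the full four weeks, with humane endpoints and daily weight, breathing and activity checks. Immunostain sections from part of each esophagus, and if they show branches that the light sheet misses, work on the clearing and staining while leaving the dose alone.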